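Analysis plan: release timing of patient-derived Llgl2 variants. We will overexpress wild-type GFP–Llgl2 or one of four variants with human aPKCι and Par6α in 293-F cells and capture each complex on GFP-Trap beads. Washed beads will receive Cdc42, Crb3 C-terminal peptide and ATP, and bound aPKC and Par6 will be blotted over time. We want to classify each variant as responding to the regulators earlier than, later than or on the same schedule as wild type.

Half-times will be compared after preloading with Mg-ADP. Otherwise, ATP alone removes roughly 80% of aPKC–Par6 from wild-type complex within minutes, so a variant that responds poorly to Cdc42 could look normal.

Beads will be preloaded with 10 µM ADP in buffer containing 10 mM MgCl2 at 16 °C. Release will start with 100 µM ATP, with or without 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide. Preloaded wild type mostly stays bound in ATP alone and releases fully in about 15 minutes with the regulators.

Because variants may behave differently, each will first be split between mock and ADP preincubation, given ATP with and without regulators, and blotted at 2.5 and 15 minutes. Persistent fast release will prompt titration of ADP concentration or loading time.

Bound signal will be normalized to GFP–Llgl2 and time zero. Slow ADP departure probably sets the pace, but we will report dissociation half-times, since nucleotide exchange is not measured. We will assign a timing class only to variants whose preloaded complex mostly stays bound in ATP alone.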